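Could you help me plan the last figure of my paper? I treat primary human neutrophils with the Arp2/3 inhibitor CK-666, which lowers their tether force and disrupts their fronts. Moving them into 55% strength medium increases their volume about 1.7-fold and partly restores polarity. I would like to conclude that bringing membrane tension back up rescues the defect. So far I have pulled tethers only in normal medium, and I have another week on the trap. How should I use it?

The customary argument treats swelling plus rescue as proof that tension recovered, but both can happen without a detectable rise. Your cells need 1.7^(2/3), or about 1.4 times their starting area, and neutrophils have about double available. Those folds seem to open at nearly constant tension, even from a low baseline. I would predict unchanged force, although experience differs among labs and you should test it.

Spend most of the week pulling tethers from the same treated cells before and after dilution, at the time polarity returns. Keep the inhibitor concentration and coating constant, track volume, and include isotonic mock exchanges. Your CK-666 effect already provides a sensitivity control.

Define the smallest meaningful recovery beforehand, and gather enough pairs for the confidence interval to distinguish it from no change. At constant bending rigidity, the squared force ratio gives the apparent tension ratio.

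If force holds steady, report rescue without a detectable lasting tension increase. Then try confinement in isotonic medium to help separate shape or curvature from osmotic effects.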